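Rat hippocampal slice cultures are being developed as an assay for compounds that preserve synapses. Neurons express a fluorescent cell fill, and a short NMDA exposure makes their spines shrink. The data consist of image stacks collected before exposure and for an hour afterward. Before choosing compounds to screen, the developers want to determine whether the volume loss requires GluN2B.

Begin with the measurement. Background-subtracted, brightness-corrected spine fluorescence F scales with volume, so fractional loss is L = 1 − F/F₀, where F₀ is the baseline mean.

Next consider what produces L. In acute mouse slices, agonist binding has two separable consequences: ions flow, and the GluN2B tail signals for shrinkage. Thus L depends on binding and can persist without current. Ro 25-6981 acts allosterically and permits binding, so it can cut current by half without changing L. An unchanged L therefore cannot exclude GluN2B.

It follows that the test must reduce agonist occupancy of GluN2B, which conantokin-G does competitively. Supply 2 µM from 40 minutes before recording until the end. Average L per animal at 50–60 minutes after NMDA, then calculate L(vehicle) − L(peptide). A reliably positive difference supports GluN2B dependence, although uncertain peptide selectivity makes genetic confirmation stronger.

The premise may not transfer to rat cultures, so check that shrinkage disappears in D-APV but survives MK-801. If MK-801 abolishes it, current probably matters, and allosteric inhibitors may be useful.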